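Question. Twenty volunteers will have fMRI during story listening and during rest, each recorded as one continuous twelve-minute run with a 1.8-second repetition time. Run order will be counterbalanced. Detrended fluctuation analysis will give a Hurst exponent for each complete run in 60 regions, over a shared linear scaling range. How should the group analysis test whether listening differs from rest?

Model answer. Comparing exponents between cognitive states raises the question of whether the series were constructed differently. When brief, phase-locked pieces of task BOLD are joined, the exponent generally rises above the intact value and approaches that of segmented rest, possibly because the trial rhythm is altered. Such estimates need a similarly cut reference.

That distortion requires cutting and joining, and neither occurs here. Each state occupies its own unbroken run of 400 points, fitted over the same scales, so intact rest is already the matching reference.

The ordinary paired analysis is appropriate. Subtract each volunteer's resting exponent from their listening exponent in each region, test those differences across the twenty volunteers, and correct for the 60 comparisons.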